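# Dosing AAV for tracing from the mouse nucleus ambiguus

## Toxicity after recovery

AAV injected into the adult mouse ventrolateral medulla can cause sudden toxicity two to three weeks later. Tracing takes three to four weeks, so good surgical recovery does not show that a dose is tolerated. This warning rests on bench experience, with no established incidence or dose threshold.

The cause is unknown. Viral concentration may matter, but so might a particular construct or contaminant, in which case a tolerated titer would not carry over between vectors or lots.

## Diluting and injecting

Long axons tempt you to use concentrated virus, but tenfold-diluted AAV9-CAG-FLEX-tdTomato labels axons in immunostained cardiac ganglia. Dilution is a workable precaution, though not proven safer.

1. Dilute stock rated at 1 × 10¹³ vector genomes (vg)/ml or more tenfold, to a nominal 1 × 10¹². Check your lot's actual titer, which may be higher.
2. Inject 50 nl at each of three sites, 300 µm apart rostrocaudally, to cover the nucleus while avoiding the dorsal motor nucleus of the vagus (DMV). The right side alone suffices for cardiac labeling. Wait five minutes before each withdrawal.
3. Record the dose as vg = titer (vg/ml) × volume (nl) × 10⁻⁶. At 1 × 10¹² vg/ml, the total is 1.5 × 10⁸.

## Finding cardiac axons

Collect tissue at three to four weeks. Quench autofluorescence in 10 µm heart sections with 0.1% Sudan Black in 70% ethanol for 20 minutes. Stain for tdTomato and the neuronal marker PGP9.5, with each primary antibody at 1:500 overnight at 4°C, then fluorescent secondaries at 1:1,000 for two to four hours at room temperature.

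Use Chat-Cre mice as positive controls. Labeled neurons should be absent from Cre-negative mice and from the DMV, which also innervates the heart.

## Other vectors and readouts

It is not established which vectors carry the risk, or whether it extends to other brain regions. Nor is it established that diluted virus labels the entire cardiac projection.

## Piloting your lot

Inject a few Cre-positive mice with your diluted lot. Follow weight, breathing and activity daily through the full survival period, with humane endpoints, then stain medulla and heart. If mice decline late or lose neurons, lower the dose or change lot or promoter. If healthy but unlabeled, check targeting and staining before raising the dose. If healthy and labeled, proceed.

If you cannot run a pilot, start with the tenfold dilution, immunostain, and monitor daily until collection.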